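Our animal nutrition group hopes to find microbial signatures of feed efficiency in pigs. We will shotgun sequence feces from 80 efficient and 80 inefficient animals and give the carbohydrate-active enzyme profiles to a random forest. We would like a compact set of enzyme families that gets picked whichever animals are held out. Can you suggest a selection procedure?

Begin with Gini importance as your ranking. In human gut case-control metagenomes from up to a few hundred people, the popular alternative, SHAP, leaves smaller and sometimes empty sets when features must pass the knee in every split. It classifies about as well, so the loss is easy to miss. Labs don't all find this, and carrying it over to pigs is unproven, so include the third step below.

1. Create ten 80/20 splits, with 20 forests per training set.
2. Average Gini within each split, order the families, and retain those above the knee.
3. Rank by SHAP on those same forests. Compare how many families are unanimous at each metric's knee and at one common list size, and check that Gini isn't just adding families with many distinct values.
4. Continue refitting and cutting for up to five rounds in total, choose the round with the best median AUC, and compare it with the unpruned model.

Unless your pigs contradict Gini's advantage, adopt its ten-split consensus as your signature, with the families kept in eight or nine splits as runners-up.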